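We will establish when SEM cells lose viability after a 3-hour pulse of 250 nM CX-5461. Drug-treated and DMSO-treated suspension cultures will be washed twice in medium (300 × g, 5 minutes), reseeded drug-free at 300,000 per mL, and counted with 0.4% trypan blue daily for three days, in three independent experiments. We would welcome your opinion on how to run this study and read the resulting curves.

Your curves will track membrane failure, a late step in death, so cells that are arrested or already committed to apoptosis will still look viable.

Washing could itself produce blue cells, but to explain a drug effect it would have to kill an appreciable fraction, and do so preferentially in treated cultures. Two five-minute spins at 300 × g are gentle for suspension leukemia cells and should cost a few percent at most. Your DMSO cultures receive the same handling, and a count just after washing will show any immediate damage. If the pulse did not kill, both groups would stay highly viable.

The percentage also depends on its denominator, because dead cells fragment and survivors multiply. This could soften the later decline, but is unlikely to hide substantial death with daily sampling. Record absolute live and dead cells per mL. Fewer live cells than in DMSO without more blue cells suggests arrest, whereas a rising blue fraction indicates death.

I would run the study as planned, adding that post-wash count as time zero. Use generous washes, around 10 mL, remove the supernatant thoroughly, mix cultures before sampling, and count within a few minutes of adding dye. Starting at 300,000 per mL should keep controls healthy for three days. I would expect growth to slow first, with any viability loss emerging over the following one to three days. Report onset as the interval between the last count matching DMSO and the first showing sustained separation, recognizing that commitment to death comes earlier.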